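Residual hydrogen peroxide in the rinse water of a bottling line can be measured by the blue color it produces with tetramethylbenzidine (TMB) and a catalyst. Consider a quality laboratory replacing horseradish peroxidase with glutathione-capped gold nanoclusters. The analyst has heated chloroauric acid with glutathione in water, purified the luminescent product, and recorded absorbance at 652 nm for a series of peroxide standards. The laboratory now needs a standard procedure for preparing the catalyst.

The procedure should specify growth at about pH 10. Left alone, the reagents sit near pH 2, which suits luminescence but yields only about a thirtieth of the catalytic activity. Size and ligand content are similar either way, so routine characterization misses the difference.

Combine 14.72 mL of water with 2.00 mL of fresh 20 mM HAuCl₄, and quickly add 3.00 mL of 20 mM reduced glutathione. Add 280 µL of 1 M NaOH and verify the pH before any heating. Stir at 500 rpm and 70 °C for 24 hours. Exchange three times into phosphate-buffered saline on 10 kDa filters (5,000 × g, 15 minutes), then filter at 0.22 µm.

The color reaction itself belongs near pH 3, because it slows in neutral solution. Since the size of the improvement rests on limited evidence, compare the new and old preparations at equal gold concentration in TMB with 1 M peroxide, using blank-corrected initial slopes. Rinse water contains far less peroxide, so establish the working range separately with fresh standards.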